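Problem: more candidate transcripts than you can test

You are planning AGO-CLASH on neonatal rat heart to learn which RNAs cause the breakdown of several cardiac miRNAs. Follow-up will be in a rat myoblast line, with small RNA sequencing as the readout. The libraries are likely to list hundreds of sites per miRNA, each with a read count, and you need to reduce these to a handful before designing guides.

**Main risk.** Trimming the list by read count may remove the answer. With mouse embryonic tissue and fibroblast validation, abundance is a weak predictor of which conserved, well-paired sites trigger degradation. Watch for the same in rat, and leave low-count sites eligible.

**First remedy.** Boost the relevant chimeras by capturing the libraries with biotinylated probes against your miRNAs. Restrict the list to perfect seed matches in UTRs and noncoding RNAs. Reject sites with more than seven successive mismatches after the seed, or without six successive base pairs in the miRNA's terminal 13 nucleotides. Reject them also unless both paired segments have positive vertebrate phyloP scores.

Compute minimum free energy between each survivor and the miRNA's 3′ region only. Pick the three most negative per miRNA among transcripts the myoblasts express. This gives a usable list, though it isn't known to be the best ordering, and it excludes triggers with minimal 3′ pairing, such as occur in flies.

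**Check.** Reports on counts conflict between labs. Find several established triggers active in your line, preferably in libraries from that line, and note their count and energy ranks with and without filtering. Where only energy places them high, follow energy. Where counts do, combine counts with pairing and still keep scarce, well-paired sites. Where neither does, inspect sequencing depth, cell type and filters. The comparison doesn't explain any difference, and it is generous to filters built around known triggers.

**Confirmation.** Accept a CRISPRi hit only when two separate guides increase the miRNA with no increase in its passenger strand. Excise about 100–300 base pairs around the site, then measure the miRNA in the presence and absence of ZSWIM8, which the degradation needs. Removing the principal trigger should raise the miRNA and narrow the gap between those conditions.

**If results disappoint.** Most candidates fail, and many miRNAs end without a trigger. When a confirmed deletion leaves some degradation, a minor trigger may have been masked, so delete the remaining candidates in that background.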